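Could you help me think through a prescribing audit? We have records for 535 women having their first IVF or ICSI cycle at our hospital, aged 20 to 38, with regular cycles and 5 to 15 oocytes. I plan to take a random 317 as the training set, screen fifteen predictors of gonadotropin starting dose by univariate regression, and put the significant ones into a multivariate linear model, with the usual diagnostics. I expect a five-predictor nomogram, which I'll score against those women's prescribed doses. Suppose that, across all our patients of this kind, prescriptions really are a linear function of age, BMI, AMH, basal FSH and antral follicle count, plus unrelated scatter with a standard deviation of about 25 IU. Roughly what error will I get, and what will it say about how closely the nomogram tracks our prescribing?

You will be scoring the nomogram on the women used to fit it, which flatters the error because the model absorbs some of their random scatter. How much depends on the number of coefficients relative to patients, and you have only six, including the intercept, for 317 women.

The expected training root mean square error is about 25 × √(311/317), or 24.8 IU. For new patients from your clinic it is about 25 × √(1 + 6/317), or 25.2 IU. Screening fifteen candidates adds a little optimism, but even fitting all fifteen would give roughly 24.4 versus 25.7 IU. A gap of around 1 IU or less is immaterial when doses are usually adjusted in steps of 12.5 IU or more.

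So, assuming the screen retains your five predictors, expect a root mean square error of about 25 IU, give or take roughly 1 IU from sampling. If the scatter is approximately normal, the mean absolute error will be about 20 IU, with about two thirds of prescriptions within 25 IU of the nomogram and 95% within 50 IU. The remaining 218 women should give much the same figures.

That is a fair measure of how closely the nomogram tracks your prescribing for this kind of patient. It will recover the systematic part almost exactly, and nearly all the remaining error will be the scatter in the prescriptions themselves.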